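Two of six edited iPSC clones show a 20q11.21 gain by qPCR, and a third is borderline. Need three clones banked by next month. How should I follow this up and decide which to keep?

I'd drop the two clones with the gain, hold the borderline one in reserve, and start expanding the other three now while you confirm them. This recurrent gain includes BCL2L1, which gives cells a survival advantage and can impair differentiation, particularly toward neural fates, so even a small subpopulation tends to take over.

- This week, freeze a few early vials of every clone. Test fresh DNA from all six and the pre-editing parental line by ddPCR for BCL2L1, using a reference on another chromosome and a known normal control. Carefully replicated qPCR will do if ddPCR isn't available.
- Send the three candidates and the parent for SNP arrays now, as turnaround is often two to three weeks. Arrays also detect other copy changes and loss of heterozygosity around the edit, but can miss mosaicism below roughly 10 to 20%. Add G-banding for balanced rearrangements, though it usually misses this gain.
- For the borderline clone, a reproducible value between two and three copies suggests mosaicism. Interphase FISH on about 200 nuclei is the best tiebreaker. Retest after three to five passages and discard it if the value rises.
- Bank about 10 to 20 vials per candidate at the lowest practical passage, quarantined until results arrive. Thaw one to check recovery, 20q copy number, the edit, STR identity, mycoplasma and pluripotency markers.

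If one of your three fails, use the borderline clone only if it is clearly normal on both retests. Otherwise, screen any other frozen clones from the edit. Subcloning a mosaic line can work, but takes about four to six weeks and may select for the gain again. I'd rather deliver two sound clones and a late third than include an abnormal one.

If the parent carries the gain, check an earlier vial before editing again or using it as your control. During expansion, passage as clumps, avoid overgrowth, and don't favor a clone just because it grows fastest.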